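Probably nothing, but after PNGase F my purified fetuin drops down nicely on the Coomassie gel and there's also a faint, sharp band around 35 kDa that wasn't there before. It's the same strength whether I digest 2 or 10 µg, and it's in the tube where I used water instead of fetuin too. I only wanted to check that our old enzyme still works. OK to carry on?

Yes, carry on. That band is almost certainly PNGase F itself, which runs at about 35 kDa. You added the same amount to each tube, so it stays constant whatever the fetuin load and appears in the water control too.

The clear drop in fetuin shows that your old enzyme still works. Fetuin also carries O-glycans, which PNGase F leaves behind, so it's normal for it to remain above its calculated polypeptide mass.

Keep the enzyme-only lane when you run your real samples, especially if you expect a product near 35 kDa.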